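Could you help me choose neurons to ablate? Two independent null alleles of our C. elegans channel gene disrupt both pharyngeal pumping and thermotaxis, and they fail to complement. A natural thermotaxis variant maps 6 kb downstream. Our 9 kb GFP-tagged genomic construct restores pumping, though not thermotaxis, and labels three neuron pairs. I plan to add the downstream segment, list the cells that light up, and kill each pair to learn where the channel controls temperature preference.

First get a reporter that rescues thermotaxis, or your list may omit the relevant neurons. Mapping reveals only sequences that differ between strains, so essential shared enhancers could lie much farther out on either side. Co-inject overlapping fosmids, about 10 ng/µL each, covering the tagged gene and roughly 25–40 kb both upstream and downstream. Compare them with single fosmids, your compact construct and marker alone, using at least three lines apiece. Those distances rest on one locus, so trim each end after rescue. Choose ablation candidates only from lines with restored thermotaxis.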